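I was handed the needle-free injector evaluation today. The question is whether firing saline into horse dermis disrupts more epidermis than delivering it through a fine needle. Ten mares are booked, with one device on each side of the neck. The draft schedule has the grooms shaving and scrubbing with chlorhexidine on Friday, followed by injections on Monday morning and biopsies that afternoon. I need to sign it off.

I am relying on the weekend to restore the epidermis, and I have no grounds for that. Horses can still have microscopic ulcers and dermatitis three days after a shave and scrub, so a clean inspection on Monday proves little. If both sides start out ulcerated, extra damage from the jet could disappear into the background, and I would wrongly call the devices equally gentle.

I will propose gentle clipping, with shaving put off until just before the punch. I cannot assume this works, as it is untested. Nor do I know whether blade or scrub does the harm, or how long healing takes. Pilot biopsies must come first.

Both sides will get identical preparation and local anaesthetic. From each mare I also want one prepared site with no injection and one untouched site. Someone unaware of the device will score the epidermis, papillary dermis and reticular dermis separately.

I will blame a device only for ulceration above that mare's prepared background. If the controls are ulcerated and the devices tie, I will report the question as open.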